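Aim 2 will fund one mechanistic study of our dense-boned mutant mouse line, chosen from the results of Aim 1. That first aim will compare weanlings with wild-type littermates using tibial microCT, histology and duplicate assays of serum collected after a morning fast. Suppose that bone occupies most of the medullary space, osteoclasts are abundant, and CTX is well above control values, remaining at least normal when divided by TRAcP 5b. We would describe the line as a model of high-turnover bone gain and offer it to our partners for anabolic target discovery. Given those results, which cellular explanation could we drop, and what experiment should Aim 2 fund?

The tempting reading is that high CTX shows vigorous resorption, and a normal ratio to TRAcP 5b shows that each osteoclast works. That has to be reconciled with the anatomy. A weanling tibia has been built within a few weeks, and its cavity exists because osteoclasts remove most of the mineralized tissue produced beneath the growth plate. Filling it against abundant, competent osteoclasts would require an enormous rise in formation. Impaired resorption would fill it at ordinary growth rates, and commonly leaves osteoclasts plentiful.

Feeding, age and pipetting error are poor explanations for the CTX, given fasting, littermates and duplicates. The weakness lies in what it measures. Serum CTX reflects collagen fragments released throughout the body, divided by their clearance. A skeleton with several times the normal bone surface can release more fragments while clearing each patch slowly, and altered proteolysis can change the immunoreactive yield per unit of bone removed. Dividing by TRAcP 5b corrects this only if both fragment yield and enzyme release per cell are unchanged, which is precisely what an osteoclast mutation may disturb.

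A failure to generate osteoclasts can therefore be dropped, but defective osteoclast function cannot. Osteoclast-rich osteopetrosis remains more likely than high-turnover bone gain, although these results prove neither, and the anabolic description should be withheld from partners for now.

Aim 2 should fund a direct resorption study, with mutant and littermate osteoclasts differentiated from splenic precursors, since marrow will be scarce, and cultured on bone slices. The endpoint should be excavated volume per osteoclast, measured by imaging. Shallow or absent pits would establish an intrinsic defect, whereas normal pits would shift attention to the bone environment and formation.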